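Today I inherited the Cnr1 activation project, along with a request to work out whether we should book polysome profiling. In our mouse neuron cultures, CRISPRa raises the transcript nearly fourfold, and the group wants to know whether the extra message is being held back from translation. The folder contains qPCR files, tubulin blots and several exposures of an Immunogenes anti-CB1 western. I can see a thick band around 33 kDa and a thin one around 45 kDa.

If I simply boxed the thick band, I could diagnose a translational block that does not exist. With this antibody, 33 kDa tends to sit near control levels after activation, even as 45 kDa climbs two- to fivefold. One box around both would bury most of that climb. Loss in a knockout would not settle the matter either, since it says nothing about which band gains from added mRNA.

So I am committing to 45 kDa now. I will run diluted lysate to find a linear exposure for each band, correct each for tubulin, and express it relative to its own control average. Both numbers go in my report.

If the upper band rises, these blots give me no reason to book the profiling. It need not match the fourfold transcript change, because I am only looking for agreement in direction. If neither rises, translation is still just one possible explanation. Not every lab sees the same band behavior, so I will test fresh lysates with this antibody and the Cayman one before advising the group.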